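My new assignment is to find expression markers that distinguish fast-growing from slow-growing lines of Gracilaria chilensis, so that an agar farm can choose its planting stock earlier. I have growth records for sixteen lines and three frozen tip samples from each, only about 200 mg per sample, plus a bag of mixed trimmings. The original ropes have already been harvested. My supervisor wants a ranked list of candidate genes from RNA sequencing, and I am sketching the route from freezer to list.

The obvious first move is to order a kit for polysaccharide-rich plants or mix up CTAB. Either could waste tips I cannot replace. Scant RNA means failed libraries, and uneven degradation could masquerade as expression differences between lines, so my ranking depends on this step.

CTAB with lithium chloride earns its place in brown seaweeds, with their heavy phenolic load. For an agar-making red, speed seems to count for more. Going straight from guanidine onto silica ought to recover at least about fourfold more, and usually in better condition.

So I will grind each sample frozen, vortex it immediately in guanidine lysis buffer from a regular plant RNA kit, and spin out the debris. I will add ethanol as directed, bind to the column, wash, elute and remove DNA with DNase.

Only a few species underpin this, so I will first try three aliquots of one batch of ground trimmings, checking for sufficient RNA and a 28S/18S ratio no lower than 1.0. Then I can extract the lines in random order, sequence them and relate expression to growth.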